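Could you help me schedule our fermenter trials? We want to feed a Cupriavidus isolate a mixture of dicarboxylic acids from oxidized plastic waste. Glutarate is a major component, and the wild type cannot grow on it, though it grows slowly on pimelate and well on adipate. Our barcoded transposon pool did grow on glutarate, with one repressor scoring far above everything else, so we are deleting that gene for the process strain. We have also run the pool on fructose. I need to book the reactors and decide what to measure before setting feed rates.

The usual route is to delete the winner and tune the feed around that strain, but its score does not show that it can support a process. When nearly all mutants are stalled, a very slow one still takes over. A second repressor may be limiting other steps, and a library of single insertions never tests the removal of both. Settle the strain before fixing reactor dates.

First, run the pool on adipate, pimelate and other neighboring diacids, alongside glutarate and fructose. List every regulator whose glutarate fitness exceeds 1 with a t-score over 4, even if it looks trivial beside your winner. Give priority to those that score strongly on another diacid but not on fructose.

Next, examine the surrounding operons and what homologous regulators control. A regulator that scores positively beside catabolic genes scoring negatively in the same condition probably represses them. Seek a partner whose targets complement the winner's, for example acid activation in one case and downstream oxidation in the other. Use the adipate data to help map shared steps, since the dominant mutant may flatten enzyme scores on glutarate.

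Then build three in-frame strains in the same round: your planned deletion, the partner deletion and the double. Protect this part of the schedule above all. A partner can be useless alone yet necessary in combination, so do not wait for results from the singles. Candidates without supporting evidence can wait.

Grow all three and the wild type in replicate on each diacid separately. Choose by lag, rate and final density, and check that gaining glutarate has not cost you growth on another component. Follow the disappearance of every acid in the real feed too. You need both tests, because one acid may induce the enzymes for another and conceal a weakness until the feed composition changes.

Finally, set initial feed rates from the chosen strain's measured growth and consumption. Leave some slack in the booking. This strategy rests on one repressor pair in one organism, and it cannot replace absent enzymes. If a single equals the double, take the single into the reactors.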